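When does an empty search mean that nothing is there? A standard virulence database can find the gene ail in one Yersinia species yet miss it in carriers from another, probably because their version differs too much from the stored one. Success with one representative of a target does not establish that all are detectable.

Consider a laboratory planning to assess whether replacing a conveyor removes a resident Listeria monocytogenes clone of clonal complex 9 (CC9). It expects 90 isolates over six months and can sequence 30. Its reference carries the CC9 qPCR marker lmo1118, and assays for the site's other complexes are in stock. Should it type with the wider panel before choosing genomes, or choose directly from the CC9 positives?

The second option lets one representative vouch for all its relatives. The reference isolate corresponds to the Yersinia that the search finds, and any clone member without the marker to the carriers that it overlooks. If such members survived the refit, the laboratory could announce an eradication that never occurred.

The cases differ in their repair. The overlooked ail is still in the genome, where annotation can find it. By contrast, lmo1118 can be wholly missing from isolates almost identical to the reference, probably deleted through flanking insertion sequences. Relaxing the cutoff cannot recover it.

The laboratory should therefore use the panel, dismissing isolates only when they are positively identified as another complex. It should set each cycle threshold cutoff just above its own early cluster of true positives, with known negatives run at similar DNA input. CC9 negatives then pass through the other assays, commonest complex first. Those with absent or intermediate signals get species confirmation and reserved sequencing places, and CC9 positives fill the rest. Survival of the clone is judged by genome-wide distance, with unsequenced candidates reported as unresolved.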